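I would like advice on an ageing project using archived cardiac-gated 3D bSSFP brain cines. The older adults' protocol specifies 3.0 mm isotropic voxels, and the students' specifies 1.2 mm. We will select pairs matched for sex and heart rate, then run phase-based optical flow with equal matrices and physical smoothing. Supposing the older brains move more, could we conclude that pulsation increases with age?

Heart rate would be the first objection, but your pairing answers it.

The difficulty is that your groups differ in image coarseness, while the software treats changing intensity as evidence of movement. Wherever one picture element contains two substances, a fluctuation in either might pass for displacement.

Your older adults have the voxels that mix most tissue with cerebrospinal fluid. An error of a given fraction of a voxel also becomes 2.5 times as many millimetres in their scans. You could therefore be crediting age with an effect of the protocol.

No, that conclusion would not follow. Above roughly 1.8 mm, brain displacement estimated this way can be inflated despite equal matrices and smoothing. Those explanations are unproven, but you cannot argue that averaging makes your finding conservative. No established factor will rescale the archive. Compare ages using scans acquired at a single resolution between 1.2 and 1.8 mm, rescanning older volunteers at 1.2 mm if necessary.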